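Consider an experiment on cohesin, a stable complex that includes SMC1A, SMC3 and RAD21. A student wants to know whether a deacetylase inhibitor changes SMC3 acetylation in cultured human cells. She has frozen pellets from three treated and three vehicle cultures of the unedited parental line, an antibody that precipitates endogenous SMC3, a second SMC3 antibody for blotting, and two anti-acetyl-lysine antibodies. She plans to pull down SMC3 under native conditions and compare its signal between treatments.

Before choosing a bait, ask whether the target has been altered in a way that could change its modification. A terminal fusion, possibly even a short epitope, can suppress acetylation while the protein still assembles normally. When that risk exists, the target is best left untagged and recovered through a tagged partner.

Here the cells make ordinary SMC3, and the antibody meets it only after lysis. No tag was present to interfere with acetylation, so the student should precipitate SMC3 directly, as planned.

1. Lyse all pellets in the same cold, nondenaturing buffer with protease and deacetylase inhibitors. Include a nuclease to release cohesin from chromatin.
2. Clear the lysates, match their protein concentrations, and save some of each as input.
3. Incubate equal amounts with the SMC3 antibody and protein A or G beads. Process a nonspecific IgG control alongside them.
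4. Wash all samples identically and elute in SDS sample buffer.
5. Divide each eluate between a silver stain and blots. Use a low-percentage gel, and check that it separates SMC3 from the similarly sized SMC1A.
6. Probe for total SMC3 and, separately, with each anti-acetyl-lysine antibody, since the two may recognize different sites. Confirm the band by mass spectrometry if its identity is uncertain.
7. Using unsaturated exposures, subtract background and divide each acetyl-lysine signal by the SMC3 signal from the same eluate. Compare these ratios across the replicate cultures.

The last step matters most in this experiment, because a sample containing more SMC3 can give a darker band with no change in acetylation per molecule. A reproducible shift in the ratio can be read in the usual way, as a change in the SMC3 acetylation that these antibodies detect.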